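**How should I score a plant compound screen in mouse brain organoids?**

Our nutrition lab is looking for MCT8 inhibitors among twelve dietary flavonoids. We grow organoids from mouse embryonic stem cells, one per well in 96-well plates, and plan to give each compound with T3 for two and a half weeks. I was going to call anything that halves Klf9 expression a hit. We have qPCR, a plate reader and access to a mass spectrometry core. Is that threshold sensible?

**Best answer**

That rule could discard the compounds you want. In human brain organoids, weeks of T3 plus the MCT8 inhibitor silychristin can raise T3-responsive transcripts above T3 alone. The deiodinase inhibitor iopanoic acid does likewise. Score hormone removal from the medium instead.

1. Set up vehicle, T3 alone, T3 with each flavonoid, T3 with each reference inhibitor, and T3 in wells without organoids. Begin with 20 nM T3, 100 µM silychristin and 30 µM iopanoic acid. Give inhibitors 24 hours ahead, then continue them alongside T3.

2. Harvest medium at one fixed interval, 48–72 hours after the last complete change. A T3 ELISA suits your single organoids. For LC-MS/MS, grow six to ten in 4 mL.

3. Work out depletion = 1 − (T3 with organoids / T3 without organoids). **This number decides your hits.** As a rough guide, expect human organoids to remove around four fifths of the T3, and about half as much when inhibited.

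4. Keep only runs in which the positive control clearly lowers depletion, and derive thresholds from pilot batches of your line. Examine size and apoptosis, since a toxic flavonoid can mimic a hit.

5. Have the core quantify both 3,3′-T2 and 3′-T1, because T2 alone reflects formation as well as breakdown. Compute T2 / (T2 + T1). A hit that leaves this share near the T3-only value is a candidate transport inhibitor. One that drives it to around nine tenths or more probably affects deiodination.

6. Add up the metabolites and compare them with the T3 lost. After short exposures, a quarter to a half may be unaccounted for.

7. Use Klf9 only as support. For a phenotype, count SOX2-positive nuclei, since bulk RNA can miss the change. Chronic T3 tends to lower their fraction, and inhibitors soften that decline.

These expectations rest on limited work in human tissue at high doses, and off-target effects remain possible. Run the controls in your mouse organoids first to establish which way each readout moves.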